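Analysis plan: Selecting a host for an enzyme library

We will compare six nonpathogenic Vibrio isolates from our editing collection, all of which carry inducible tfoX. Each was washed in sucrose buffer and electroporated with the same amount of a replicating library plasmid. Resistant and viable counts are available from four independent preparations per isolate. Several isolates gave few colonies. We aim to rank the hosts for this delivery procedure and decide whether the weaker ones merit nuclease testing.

Isolates will be ranked directly by mean log10 transformants per microgram, with confidence intervals and survival reported alongside. Zero counts will be listed as below detection.

Low yields can reflect insufficient QstR when cells must import DNA through their own TfoX-induced machinery, and co-expressing both regulators would then precede ranking. Here an electric pulse delivers a plasmid that needs no integration, so that machinery is bypassed and no co-expression arm is required. Weak isolates that survive the pulse well will proceed to a DNA degradation assay, with dns deletion considered where degradation is substantial.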